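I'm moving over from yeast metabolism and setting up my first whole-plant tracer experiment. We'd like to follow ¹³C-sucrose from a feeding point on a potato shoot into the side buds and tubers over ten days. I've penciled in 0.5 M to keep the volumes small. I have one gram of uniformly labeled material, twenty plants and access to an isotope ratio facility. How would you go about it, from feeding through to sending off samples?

Your 0.5 M is reasonable through a cut leaf stalk. Avoid stem wicks, where sucrose can crystallize from about 0.3 M.

- Practice with unlabeled sucrose, feeding through a rachis or petiole cut under water and kept submerged in a small sealed tube. If tissue browns or uptake stalls despite recutting, try 0.1 M (1 mL per plant).
- Give 15 plants 35 mg of label in 0.2 mL each, then chase with water. Weigh tubes for uptake. Keep five unlabeled controls apart.
- Harvest five plants each on days 1, 4 and 10, separating buds, tubers, feeding site, remaining shoot and roots.
- Freeze, freeze-dry, weigh and grind, controls first.
- Send roughly 1 to 2 mg per tin capsule, confirming the facility's enrichment limit beforehand.

Calculate excess ¹³C per organ relative to uptake. Expect incomplete recovery because of respiration. Petiole feeding enters the xylem, so use ¹³CO₂ if you need natural photosynthate allocation.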